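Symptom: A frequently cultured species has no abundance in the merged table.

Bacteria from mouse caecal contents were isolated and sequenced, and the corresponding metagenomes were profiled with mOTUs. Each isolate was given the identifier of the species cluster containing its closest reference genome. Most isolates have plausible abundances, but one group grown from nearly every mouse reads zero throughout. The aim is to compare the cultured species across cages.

Possible cause: mOTUs identifies organisms through marker genes and may count this entire group under a different cluster from its closest genome. Strong similarity and matching database releases do not rule that out. Plausible rows can also be wrong, since they may hold another cluster's abundance.

Test: Choose several genomes at random from every cluster, along with all that missed your similarity cutoff. For a collection of a few hundred, use everything. Generate artificial short reads for each genome with ART, matching the caecal read length at about tenfold coverage. Run each set through the same mOTUs version, database and options as the real samples. One cluster should dominate, and several substantial hits point to contamination or ambiguous markers.

Fix: When a group's tested genomes all return the same different identifier, transfer the whole group to it. When they vary, profile and assign each member. Label the below-cutoff genomes from their mOTUs results, omit any that remain nameless, and rebuild the table, retaining both labels.

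If the zero persists: Check whether the isolate was detected in its own artificial reads. If it wasn't, enter its abundance as unknown.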